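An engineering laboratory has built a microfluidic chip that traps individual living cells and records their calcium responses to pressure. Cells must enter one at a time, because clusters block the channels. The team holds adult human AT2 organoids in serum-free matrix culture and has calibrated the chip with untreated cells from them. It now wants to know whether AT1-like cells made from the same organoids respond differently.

Most people would first withdraw Wnt activators and growth factors and add a LATS inhibitor.

**1. Why is that a poor fit for the chip?**

Although markers rise strongly, adult organoids can become compact, vacuolated and resistant to dissociation. Surviving clumps would clog channels, while injured cells would give misleading calcium signals.

**2. How should the team prepare its cells?**

It should retain the complete expansion medium, which still permits AGER induction. After about ten days of growth, it should add TRULI, starting at 10 µM, for seven days with regular feeding. Digestion in TrypLE at 37°C may still take thirty minutes, with pipetting and inspection every four. Once most cells are single, the team should quench cold, wash, strain and rewarm them.

**3. What must it verify?**

The suspension will be mixed, so recorded cells need AGER identification, and most positives will be transitional. Evidence for better health is qualitative. Spare domes should establish live AGER-positive singlet yield, with intact stained organoids as a reference for digestion losses.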